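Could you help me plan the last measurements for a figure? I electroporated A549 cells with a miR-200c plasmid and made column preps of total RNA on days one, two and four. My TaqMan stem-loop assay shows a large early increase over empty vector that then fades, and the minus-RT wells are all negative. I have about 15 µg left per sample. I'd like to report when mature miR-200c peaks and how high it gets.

Total RNA from freshly transfected cells usually contains plasmid, and a stem-loop assay can count precursor-encoding DNA as miRNA, TaqMan probe notwithstanding. Your fading signal could partly reflect plasmid loss. Those negative wells cannot settle this, as the DNA contributes mainly when reverse transcriptase is present.

You have enough material to find out. From every time point, set up two 20 µL tubes containing 5 µg RNA, 2 µL of 10× DNase buffer and 40 units of RNase inhibitor. Put 4 units of RNase-free DNase I into just one. After an hour at 37°C, bring both to 5 mM EDTA, heat them to 75°C for 10 minutes, and chill. Check the concentrations, then reverse transcribe 10 ng apiece.

Take ΔCt as miR-200c minus your reference. Then 2^(ΔCt with DNase − ΔCt without) tells you the approximate overstatement on each day. I can't predict its size, because evidence is limited to a few assays. Run your plasmid alone through both versions too, to see whether it amplifies and whether digestion eliminates it. Read the peak from the digested series.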